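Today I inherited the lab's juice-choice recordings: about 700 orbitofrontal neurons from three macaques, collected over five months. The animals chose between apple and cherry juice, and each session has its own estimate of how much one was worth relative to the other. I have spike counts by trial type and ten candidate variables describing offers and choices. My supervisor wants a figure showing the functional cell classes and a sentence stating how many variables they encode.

I could match clusters to variables and quote the size of the best-scoring set, but that tends to undercount. Correlated variables have neighbouring cluster centres, months of shifting preferences broaden the clusters, and the score's chance correction can penalise even a real extra variable. I might get roughly half the set. That fraction rests on little evidence, so I cannot simply double my answer. I need to settle the number separately.

1. I will average task-related responses by trial type, pooling only sessions with identical trial types and similar relative values. Bimodal groups get split and outliers removed.

2. I will centre responses and candidates and scale them to unit length. Dot products between candidates then give their correlations, showing which might merge.

3. Since encoding can have either sign, I will add every response's mirror image. I am excluding two-cluster solutions in advance, as mirroring alone could produce them.

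4. Spherical k-means, at odd and even cluster counts, gives partitions U. For each candidate subset, assigning responses to the nearest signed variable by cosine similarity gives V.

5. I will compute adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is mutual information, E[MI] its chance expectation and H entropy. Pools are averaged with weights proportional to size.

6. I will inspect the whole grid of cluster and variable counts, jackknife it, and list the best subset at each size, noting which variables recur across pools.

7. For the number itself, I will use regression, adding variables while each explains at least another 5% of responses. Simulating known variables with our correlations, noise and session variability will show how many the peak misses.

Before calling anything a cell class, I must also check that our clustering exceeds that of category-free simulations. My sentence will give the regression count, with the AMI peak labelled as conservative.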